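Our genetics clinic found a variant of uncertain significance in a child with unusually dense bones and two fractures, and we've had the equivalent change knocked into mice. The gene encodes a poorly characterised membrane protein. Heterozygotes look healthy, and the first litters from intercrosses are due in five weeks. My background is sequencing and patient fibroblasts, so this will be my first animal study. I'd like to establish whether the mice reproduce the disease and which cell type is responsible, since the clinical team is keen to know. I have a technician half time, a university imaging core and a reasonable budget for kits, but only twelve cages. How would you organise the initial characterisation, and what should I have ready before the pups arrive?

I'd use imaging to establish the phenotype, then histology and cultures from the same animals to find the cell. Dense bones that fracture suggest osteopetrosis, so osteoclasts are the first suspect.

Before the pups arrive, validate your genotyping, book the core, and have your technician practise dissections and cultures on surplus mice. Check that your animal approval covers labelling injections and a harmful phenotype, with agreed humane endpoints. Allow about four cages for breeding and eight for offspring.

- Genotype by day ten, record deaths, and follow weight and incisor eruption. Severely affected homozygotes may be toothless and die around weaning, so have soft food ready and collect them with littermates at two to three weeks.
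- If they thrive, collect at eight weeks, building towards eight per genotype and sex over successive litters. Prioritise wild types and the child's genotype, keeping homozygotes as the strongest test.
- Inject calcein at 10 to 20 mg/kg six and two days before the eight-week cull, so you can measure bone formation.
- Take a radiograph, then scan a femur and vertebra by microCT and keep them undecalcified for the labels. Fix one tibia for TRAP staining and freeze the other femur in saline-soaked gauze for bending tests.
- Culture marrow, or spleen from both mutants and littermates if the cavities are filled, on bone slices with about 25 ng/mL M-CSF and 50 ng/mL RANKL, then measure osteoclast numbers and pit area per osteoclast.

Few osteoclasts in culture suggests failed differentiation, while plenty without pits means failed function. Normal cultures point towards osteoblasts or osteocytes, provided formation is raised. A marrow transplant can confirm this later.

Bank serum but hold off on kits, and let the cultures decide. In very dense skeletons, the resorption marker CTX can be high even when osteoclasts barely work, probably because there are so many. Dividing by TRAcP 5b, a marker of their number, isn't a safe correction, since the same defect may reduce its secretion.

If the mice look normal, age a group to six months before calling it negative, and even that won't prove the variant benign. Meanwhile, ask the clinic about growing osteoclasts from the child's blood, which could give the earliest answer.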